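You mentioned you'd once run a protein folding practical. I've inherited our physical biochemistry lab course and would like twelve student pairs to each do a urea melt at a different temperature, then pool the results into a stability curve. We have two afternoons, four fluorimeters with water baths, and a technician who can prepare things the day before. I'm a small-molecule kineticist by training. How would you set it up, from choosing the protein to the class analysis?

I'm an AI, so I haven't run a practical myself, but I'd try horse heart cytochrome c. It is cheap, equilibrates quickly, and gives a large fluorescence increase as unfolding separates its single tryptophan from the quenching heme.

1. Pilot it a few weeks ahead at 10, 25 and 50°C. It is inconveniently stable at neutral pH, so start with 50 mM acetate at pH 4.5 and adjust the pH until the highest midpoint is around 5 to 6 M urea. Check that refolded samples match, and that readings agree at 30 and 60 minutes. RNase A at acidic pH is a fallback, though it is slower and relies on weaker tyrosine fluorescence.

2. Have the technician make a liter of fresh buffered 9.5 M urea, check it by refractive index, and dispense sets of 20 tubes spanning 0 to 9 M at matched pH. Shared stocks keep preparation differences from looking like temperature effects. Store at room temperature, and check the coldest sets for crystals during use.

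3. Assign twelve temperatures from 10 to about 50°C. Book six pairs per afternoon in two 90-minute shifts, leaving two slots daily for repeats. Give each bath neighboring temperatures.

4. Students add 100 µL of protein to 2.4 mL in each tube, for about 10 µM final, and incubate for 30 minutes or as the pilot dictates. They excite at 280 nm and read at 350 nm, working from low to high urea and recording the actual cuvette temperature.

5. Each pair fits a two-state model with sloping baselines. Pool the midpoints and multiply by a class m-value, smoothed against temperature if necessary, since individual m-values add most of the noise.

6. Fit ΔG against temperature to the Gibbs-Helmholtz equation for Tm, ΔH and ΔCp. Expect ΔCp to be loose, just like an activation heat capacity from a curved Eyring plot. A thermal melt without urea helps anchor it, if reversible. Have students refit without the coldest points too, since a protein's apparent ΔG can occasionally plateau in the cold and bias ΔCp low. Keep those points unless they systematically miss the extrapolation beyond measurement and prediction error.

Keep your pilot data so that a pair whose run fails still has something to analyze.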